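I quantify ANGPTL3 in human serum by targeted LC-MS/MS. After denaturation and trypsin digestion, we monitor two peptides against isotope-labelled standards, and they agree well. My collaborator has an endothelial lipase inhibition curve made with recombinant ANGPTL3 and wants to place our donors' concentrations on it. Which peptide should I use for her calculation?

Measure trimers in undigested serum with a sandwich that uses one N-terminal monoclonal as both captor and detector, calibrated against verified trimer. Monomers offer only one epitope and stay silent. Either peptide counts chains regardless of assembly, and most serum chains appear to be inactive full-length monomers, whereas her recombinant protein is mostly active trimer. Expect more than twofold overstatement. The evidence is still limited, so check size-fractionated serum with separate spikes: wild type should raise the early trimer signal, and monomeric L124A should barely register. Even trimer values cannot reliably predict percentage inhibition in vivo.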